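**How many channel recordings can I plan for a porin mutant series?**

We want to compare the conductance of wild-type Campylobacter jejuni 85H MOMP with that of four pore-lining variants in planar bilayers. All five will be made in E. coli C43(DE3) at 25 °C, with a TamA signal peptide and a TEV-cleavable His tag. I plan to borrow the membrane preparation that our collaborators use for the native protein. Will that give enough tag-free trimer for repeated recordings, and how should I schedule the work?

The detail that stands out is that you are taking a native-host preparation into E. coli. If it is the usual sarkosyl treatment followed by octyl-POE, change it before booking the rig.

That sequence works on C. jejuni membranes. Recombinant MOMP, however, stays insoluble after sarkosyl, whether you follow with octyl-POE, LDAO or SB3-14. The reason for the difference is unresolved. You could end up with nothing to record and wrongly conclude that your mutations prevent folding.

Extract total membranes directly, which works much better. Both 1% SB3-14 and 5% Elugent do this, but you want Elugent because TEV cleaves in it and may not in SB3-14.

1. On the first day, homogenise untreated total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent. Leave them rotating at 4 °C overnight.
2. On the second day, centrifuge for an hour at 100,000 × g. Add three volumes of detergent-free buffer to the supernatant to reach 1.25% Elugent, and circulate it over nickel resin overnight at 4 °C.
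3. On the third day, wash with 0.25% Elugent and 30 mM imidazole, and elute by raising the imidazole to 250 mM. Add 1 mg of His-tagged TEV protease, then dialyse overnight at room temperature against buffer containing 10 mM imidazole.
4. On the fourth day, run the sample over nickel again and keep the flow-through. Exchange it into 0.45% (w/v) C8E4 by gel filtration and pool the trimer peak.

For wild type, expect around 10 mg from 50 g of cells, as folded trimers with native conductance. Bilayer experiments consume very little, so that will cover far more recordings than you need. The variants may yield differently, so blot equal shares of extract and pellet for each.

Allow four days from membranes to sample, purify wild type first, and then put all four variants through the same direct extraction.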